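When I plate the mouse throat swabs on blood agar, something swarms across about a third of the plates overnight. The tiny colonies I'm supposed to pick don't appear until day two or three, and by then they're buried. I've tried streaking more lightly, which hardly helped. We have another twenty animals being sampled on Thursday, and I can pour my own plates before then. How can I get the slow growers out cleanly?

The swarmer is most likely Proteus, and I'd plate each swab on two media on Thursday. Use Columbia blood agar with colistin and nalidixic acid (CNA, about 10 milligrams per litre each), which suppresses Proteus while letting streptococci and most other Gram positives grow. Alongside it, use blood agar with the agar raised to 3 to 4 per cent, which restrains swarming without antibiotics, though colonies will be smaller.

That second plate matters if your targets are Gram negative, such as Rodentibacter, because CNA would inhibit them too. Pour it promptly after adding the blood, as it sets quickly. For Gram positives, phenylethyl alcohol blood agar is a good alternative if the swarmer survives CNA. I'd avoid relying on MacConkey or CLED, since many fastidious organisms grow poorly on them.

Dry the plates with the lids ajar in a cabinet for 20 to 30 minutes, because surface moisture encourages swarming. If there's time, test the batch overnight with your swarmer.

Incubate at 35 to 37 degrees in 5 per cent carbon dioxide, inspect daily with a lens, and subculture tiny colonies as soon as they appear. Also swirl each swab in broth with 15 per cent glycerol and freeze it at minus 80, so you can replate without resampling the animal.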